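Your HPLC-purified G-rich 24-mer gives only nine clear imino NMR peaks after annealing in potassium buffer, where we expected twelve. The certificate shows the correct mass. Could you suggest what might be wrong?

Most likely the oligo is fine, and three imino signals are overlapping or weakened by exchange with water. The correct mass makes a synthesis error unlikely, although it does not confirm base order or folding. We suggest checking the following in order:

1. Check for overlap by integrating the 10.5 to 12 ppm region against a resolved single peak. A total near twelve means nothing is missing, and changing the temperature by 10 °C often separates coincident signals.
2. Test for exchange by recording at 5 to 10 °C with WATERGATE or jump-return suppression, since presaturation can erase outer tetrad signals. If necessary, lower the pH to about 5.5 to 6.
3. Look for competing folds or aggregates, which give minor peaks or a broad hump. Reanneal at 50 to 100 µM in about 100 mM potassium, heating to 95 °C for five minutes and cooling slowly. Exchange the buffer first if you see triethylammonium from HPLC near 1.3 and 3.2 ppm.

If nine sharp, single-proton peaks persist, the sequence may form two tetrads with one additional protected imino, which a NOESY in 90% H2O can test.

Should the result remain unclear, please send us the lot number, spectrum, buffer composition and acquisition settings so that we can review them alongside the purity data.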